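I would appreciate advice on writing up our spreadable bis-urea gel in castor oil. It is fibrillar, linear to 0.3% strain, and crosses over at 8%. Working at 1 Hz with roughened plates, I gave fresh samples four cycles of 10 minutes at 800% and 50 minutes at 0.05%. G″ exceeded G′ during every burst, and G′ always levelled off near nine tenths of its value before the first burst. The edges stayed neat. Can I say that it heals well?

Yes, your reading is sound. Claims like this become doubtful when a fibrillar gel has only been taken somewhere between its crossover and 100% strain. It can flow there while probably keeping much of its network, and then heal far better than it would after being spread. Your bursts were at 800%, however, so the recovery you saw already follows severe deformation. You have no need for a harsher experiment before writing.

Work up the data in the normal way. Take the stable modulus before the first burst as G′₀, and read the plateau at the end of each rest. Calculate 100 × plateau G′ / G′₀ for all four cycles, and give the mean and spread across your samples. Plot both moduli against time so that readers can see the gel yield and set again.

In the caption, state the two strains, their durations, the frequency, the temperature and the plate surface. You can then say that the gel repeatedly regains about 90% of its stiffness within 50 minutes of being sheared at 800%. Compare it with other gels only where those conditions match.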